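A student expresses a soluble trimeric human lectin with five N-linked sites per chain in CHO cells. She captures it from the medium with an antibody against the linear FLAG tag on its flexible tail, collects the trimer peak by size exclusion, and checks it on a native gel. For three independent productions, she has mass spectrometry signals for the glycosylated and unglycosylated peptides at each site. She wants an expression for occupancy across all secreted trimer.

The usual estimate is G/(G + U), where G and U are a site's glycosylated and unglycosylated signals, and its weakness is that it describes only captured molecules. To see when that matters, let p be occupancy across secreted trimer. Let a and b be the recoveries of chains with and without that glycan. Assuming equal detection response, G is proportional to ap and U to b(1 − p), so

G/(G + U) = ap/[ap + b(1 − p)].

With a conformation- or glycan-dependent antibody, a can exceed b. Distance from the epitope offers no protection, because whole molecules are selected. Limited evidence suggests that the inflation can reach around 20 percentage points or more, and the remedy is tag capture followed by size exclusion.

Here, the antibody recognizes a linear tag regardless of the lectin's fold or glycans, so her purification already is tag capture. Setting a = b gives

G/(G + U) = p.

Size exclusion has removed monomers and dimers. She should calculate the ordinary ratio at each site and report it with the purification route and the spread across productions.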